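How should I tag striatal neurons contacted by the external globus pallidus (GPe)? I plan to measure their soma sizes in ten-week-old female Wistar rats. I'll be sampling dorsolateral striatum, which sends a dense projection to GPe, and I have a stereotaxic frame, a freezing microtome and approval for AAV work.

Best answer: You're trying to isolate one limb of a reciprocal circuit. Tools that spread forward across synapses may also run backward along axons, and the bigger limb needn't supply most of the label. With AAV1, you risk measuring GPe-projecting cells, but ruling it out on anatomy alone may greatly overstate that risk.

AAV1-Flpo in rat GPe at 7 × 10^12 vg/mL seems to tag chiefly recipients. Why is unknown, and experience elsewhere is mixed, so verify it. Inject a Flp-dependent reporter into striatum a week afterward and allow more than two weeks. Make two reference maps in other rats, one of GPe boutons and one of cells labeled by 5% FluoroGold from GPe. With striosomes stained for mu-opioid receptor, expect boutons to concentrate in matrix and FluoroGold cells to divide evenly between equal areas. Measure your cells as putative recipients if they clearly follow the bouton map.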